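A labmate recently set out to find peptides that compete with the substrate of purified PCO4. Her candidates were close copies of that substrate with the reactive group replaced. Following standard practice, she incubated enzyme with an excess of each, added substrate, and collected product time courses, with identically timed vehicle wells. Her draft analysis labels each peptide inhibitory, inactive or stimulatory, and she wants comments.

The labels cannot be trusted until she changes the mixing order. PCO4 that has waited with an unreactive mimic can outrun its control several times over, so a peptide marked stimulatory may be an inhibitor. A lingering active conformation is the suspected reason, although that remains unproven. Identical timing offers no remedy, as vehicle alone does not trigger the change.

Her primary screen should start reactions with a mixture of candidate and substrate. Her existing order should run beside it as a distinct test, and both need vehicle and unrelated-peptide wells. Using only the linear part of each curve, she should find the ratio of candidate rate to vehicle rate within each order.

She can write "inhibitory" when the simultaneous ratio lies below one beyond control scatter and a concentration series in that order agrees. A ratio around one may still conceal binding. Before writing "stimulatory", she should see whether the peptide exceeds the unrelated control, and compare its absolute rate with freshly diluted enzyme in case it merely prevented activity loss.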